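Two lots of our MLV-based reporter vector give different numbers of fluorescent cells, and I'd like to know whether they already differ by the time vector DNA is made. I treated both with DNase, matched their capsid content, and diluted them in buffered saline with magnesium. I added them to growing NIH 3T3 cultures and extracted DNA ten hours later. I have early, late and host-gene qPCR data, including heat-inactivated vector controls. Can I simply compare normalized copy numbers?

A hasty verdict would blame low late DNA on an incomplete reaction buffer and discard a valid comparison. That concern belongs to cell-free reactions with melittin-permeabilized MLV, where dNTPs and IP6 can leave synthesis weak unless millimolar ATP or CTP is supplied. Your vectors made their DNA in living cells, whose cytoplasm already provides millimolar ATP along with the other ribonucleotides, dNTPs and IP6. There is nothing to supplement, so use the ordinary analysis.

Convert each Cq to copies using the standard curve for that amplicon. Divide early and late copies by host-gene copies, and check that the heat-inactivated controls are low enough to rule out substantial plasmid carryover. Then compare the lots across replicate wells.

If early and late products fall together, suspect fewer functional particles, poorer entry or poorer initiation. If early products match but late products differ, the weaker lot probably completes synthesis less often or more slowly. If both match, look at later steps, such as integration or reporter expression.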